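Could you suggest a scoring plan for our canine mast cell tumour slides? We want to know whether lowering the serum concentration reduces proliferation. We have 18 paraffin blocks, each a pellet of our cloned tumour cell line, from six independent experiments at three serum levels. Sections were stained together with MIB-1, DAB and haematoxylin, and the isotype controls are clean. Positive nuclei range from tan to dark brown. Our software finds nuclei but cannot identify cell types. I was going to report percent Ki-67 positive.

Percent positive is the right measure here.

Counting every brown nucleus causes trouble in inflamed tumour tissue, where eosinophils and neutrophils can take up weak, nonspecific stain and be scored as proliferating tumour cells. In that setting, reporting only strongly stained nuclei per mm² appears to reduce the inflation. Your blocks contain a cloned line, so they have no granulocytes or reactive stroma to miscount. Dropping tan nuclei would discard real cycling cells, and a count per area would depend on how tightly each pellet packed.

1. Outline well-preserved parts of each pellet, avoiding folds and debris.
2. Set one positivity threshold above the background of your isotype controls, and apply it to all slides.
3. Check a few overlays against hand counts, making sure that touching nuclei are separated.
4. Calculate 100 × positive nuclei / all nuclei, including both pale and dark positives.
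5. Compare serum levels using one value per pellet, with experiment as a blocking factor.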